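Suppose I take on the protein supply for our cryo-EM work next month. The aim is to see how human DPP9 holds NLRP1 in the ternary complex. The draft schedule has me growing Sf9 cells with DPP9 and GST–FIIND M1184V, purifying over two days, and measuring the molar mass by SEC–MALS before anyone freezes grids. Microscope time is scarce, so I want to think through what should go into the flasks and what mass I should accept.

A SEC–MALS mass comes from the light scattered by each slice of the eluate, combined with that slice's protein concentration. It therefore describes whatever is still together at the detector. Bands in a pooled preparative fraction tell me only which proteins were collected in the same tube.

That matters for this schedule. With only these two constructs in Sf9 cells, DPP9 follows FIIND through purification, yet the detector sees essentially its bare dimer, near 200 kDa. The particle we want contains a free UPA besides the complete FIIND, and autocleavage does not furnish enough. Retention by ZU5 is a possible but unproven reason. The remedy is to give UPA its own construct.

First, I will clone SUMO immediately ahead of residue 1213, with no linker. Sf9 proteases will then trim it off to uncover UPA's natural N-terminus.

Second, I will express that fusion together with DPP9 and GST–FIIND 1064–1376 carrying a TEV site. M1184V stays, since its nearly uniform monomers give cleaner peak separation than wild type.

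Third, I will set up one small flask with SUMO–UPA left out. Reports from different groups disagree, so I need to see how the omission affects our own protein.

Fourth, each harvest will go through glutathione capture, TEV digestion and gel filtration. Seeing both partners on a gel will not count as evidence of the ternary complex.

Finally, I will load 50 µl of each pool, at 0.5–1.0 mg/ml, onto Superose 6 for SEC–MALS. The supplemented sample should give a double peak with roughly 250 kDa at the front, matching one FIIND and one UPA on a DPP9 dimer. The small flask would justify a simpler recipe only if it gave that species too and I confirmed the composition.

I am adding SUMO–UPA to the schedule and will book the microscope once I have the heavier peak.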